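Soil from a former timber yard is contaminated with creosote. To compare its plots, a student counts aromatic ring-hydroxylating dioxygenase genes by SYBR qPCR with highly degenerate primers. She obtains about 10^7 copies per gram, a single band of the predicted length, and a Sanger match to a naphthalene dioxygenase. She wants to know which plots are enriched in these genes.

**1. May she report "at least 10^7 copies per gram"?**

No. Degenerate primers can copy unrelated soil genes, and the dye counts them all. A gel merges similar lengths, while Sanger sequencing overlooks individually rare products, even if these make up most of the sequence types. Her count could be inflated.

**2. What evidence does she need?**

She needs counts from uncontaminated soil at the yard, plus deep sequencing of high, low and clean-soil products made with the same primer proportions. She should cluster merged, filtered reads at about 97%, search a general nucleotide database, and verify candidates reaching 70% identity and coverage by annotation and a reference tree.

**3. How does she then decide?**

For every sample, she multiplies apparent copies by f, the target reads divided by all filtered reads, trying unresolved reads both ways. Enrichment is supported where plots remain clearly above clean soil. Library preparation changes proportions, so this is only a sensitivity check. If f is small or the contrast vanishes, she should redesign her primers from confirmed local sequences and measure again.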